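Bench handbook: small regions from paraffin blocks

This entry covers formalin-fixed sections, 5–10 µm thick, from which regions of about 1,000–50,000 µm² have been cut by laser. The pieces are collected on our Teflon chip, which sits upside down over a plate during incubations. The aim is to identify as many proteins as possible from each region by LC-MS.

Low-input recipes usually include dodecyl maltoside (DDM) against adsorption, but in hanging droplets it lowers identifications as the dose rises. Teflon probably leaves little adsorption to prevent.

1. Cover each piece with 13 µL of 25 mM triethylammonium bicarbonate **without DDM**. Even 0.02% can cost proteins, and stronger buffer brings no gain.
2. Invert over a prechilled 96-well plate, so that trapped vapour limits evaporation.
3. Heat at 90 °C for 40 minutes, block lid off, to reverse crosslinks. Cool for five minutes.
4. Add 2.5 µL of trypsin/Lys-C at 5–10 ng/µL, using 5 for five cells or fewer.
5. Digest suspended for one hour at 37 °C, because digesting on the tip loses about half the identifications.
6. Stop with 1 µL of 10% formic acid and spin into conditioned C18 tips at 800 × g for one minute.
7. Search without fixed cysteine alkylation, since none was performed.

Laboratories differ on the detergent effect, so check your tissue with and without DDM, using at least five matched regions each and separate searches.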